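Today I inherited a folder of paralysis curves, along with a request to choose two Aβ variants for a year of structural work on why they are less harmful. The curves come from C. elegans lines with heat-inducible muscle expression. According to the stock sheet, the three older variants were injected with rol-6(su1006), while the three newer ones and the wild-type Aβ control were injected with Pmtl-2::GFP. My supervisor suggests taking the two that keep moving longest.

If I sort by raw paralysis time, I may just select the older injections. I would have guessed that rolling makes worms succumb sooner, but in this assay Rollers paralyze later than GFP-marked animals with the same construct. We could spend a year explaining protection that the peptide never provided.

What can I use now? For each GFP variant, I can read T50, the time when half are paralyzed, and subtract the GFP control's T50 from the same run. The Roller variants must stay unranked until I rerun them beside a Roller expressing wild-type Aβ in the same temperature-sensitive smg-1 background. A Roller without Aβ would give me no Aβ paralysis time to compare. Nor can I deduct a standard delay, since the evidence covers few strains and integration site or copy number may contribute.

I will shortlist on those matched differences across at least three runs, then blot for total Aβ to exclude weak expression. If possible, the finalists should also outlast their reference when rebuilt with the other marker.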